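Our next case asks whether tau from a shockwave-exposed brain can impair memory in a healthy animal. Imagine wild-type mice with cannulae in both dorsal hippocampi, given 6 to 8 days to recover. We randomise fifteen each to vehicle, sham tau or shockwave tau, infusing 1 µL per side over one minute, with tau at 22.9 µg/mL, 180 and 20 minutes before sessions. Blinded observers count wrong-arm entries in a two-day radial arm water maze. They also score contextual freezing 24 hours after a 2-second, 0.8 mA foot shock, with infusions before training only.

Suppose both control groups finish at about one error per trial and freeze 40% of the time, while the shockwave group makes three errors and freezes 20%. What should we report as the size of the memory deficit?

Let's follow the tau first. Each infusion delivers about 23 ng per side. Some will stick to tubing, escape up the track or be cleared, but handling losses and tissue injury should be similar with sham tau. That comparison isolates what is different about the shockwave preparation.

Next we follow the effect into behaviour. Could poor vision, swimming or motivation masquerade as forgetting? They would have to triple wrong-arm choices, yet a small hippocampal infusion is unlikely to disable those functions, and counting errors is fairly insensitive to swim speed. Could reduced shock sensitivity or hyperactivity halve freezing? A 0.8 mA shock is well above threshold, and testing comes a day after infusion, when acute activity effects should have faded. We would need several sizeable side effects to explain what one hippocampal impairment explains readily. Visible-platform, shock-threshold and open-field checks would confirm this, and we expect them to be normal.

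We should report about two extra errors per trial, three versus one, and a 20-percentage-point fall in freezing, a 50% relative reduction, against both controls and with confidence intervals. These indicate impaired spatial and contextual memory. Because dosing preceded training, the deficit could involve acquisition, consolidation or both.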